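About twenty weeks can pass before cerebellar slices from normal mice, infected with scrapie prions, measurably lose neurons. Slices that overproduce prion protein are scored at six. Even doubling that familiar endpoint leaves a protective drug with no damage to prevent, although prion levels are already high.

I've also been reading about FM4-64, a dye that moves from the yeast surface to the vacuole. Half an hour suffices in growing cells, but cultures nearing stationary phase need hours, and nobody knows why. Imaged early, dye still on its way resembles fragmented vacuoles. Both mistakes come from timing a slow system by a fast relative's clock.

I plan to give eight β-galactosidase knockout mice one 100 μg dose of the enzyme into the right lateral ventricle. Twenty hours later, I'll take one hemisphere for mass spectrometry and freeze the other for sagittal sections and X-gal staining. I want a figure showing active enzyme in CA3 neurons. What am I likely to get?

My endpoint suits the quicker of two measurements, and the slower one will read as zero if it hasn't got going. Bulk enzyme is like the prion load, present well before the event I care about. Enzyme around vessels may be like the travelling dye, though I can't claim a shared mechanism. I expect a positive mass spectrum, blue vessels and pale neurons, which would tempt me to say that neurons can't take the enzyme up.

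The analogies can't tell me how long to wait. That comes from limited observations of this system, where hippocampal neurons stain at 48 hours but not at 24. I'll move five mice to 48 hours and three to 96 as insurance. If the fibroblast half-life of about nine days holds in neurons, roughly 73% of internalized activity should survive four days. I'll score neurons and vessels separately, and answer vessel-only staining with a later collection before declaring failure.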